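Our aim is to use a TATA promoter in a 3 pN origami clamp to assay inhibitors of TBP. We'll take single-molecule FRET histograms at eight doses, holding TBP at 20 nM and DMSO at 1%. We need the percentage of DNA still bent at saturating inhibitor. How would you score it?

You want a small remainder, measured on a platform that stays in contact with the active ingredient. Anything those two generate together sets a false floor, which a platform-only blank won't reveal.

TBP and origami can generate such a signal near E = 0.4–0.5, for unknown reasons. If it persists with inhibitor and makes up a tenth of events, a simple threshold could report 10% bending under complete inhibition.

Before scoring, run the same labelled promoter as free duplex, with and without TBP, under identical conditions, to find the true peak positions. Compare origami across doses and with its spring cut. If middle density is absent on duplex and unchanged across the origami samples containing TBP, give it a fixed-area Gaussian and divide bent area by bent plus unbent only. If it follows dose or force, or appears on duplex, investigate it and don't fix its area.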